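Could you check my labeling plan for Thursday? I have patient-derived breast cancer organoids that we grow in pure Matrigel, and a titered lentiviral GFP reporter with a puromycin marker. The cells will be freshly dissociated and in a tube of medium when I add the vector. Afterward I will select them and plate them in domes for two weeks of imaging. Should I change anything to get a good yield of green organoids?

Set Matrigel lets almost no lentivirus reach the organoids inside it. That matters when vector is added after gelation, and mixing the Matrigel 1:1 with 0.5 wt% alginate microgels then largely removes the barrier. Your cells will meet the vector in a tube, with no gel in the way, so the composite offers no labeling advantage. Go ahead as planned. Transduce in suspension, keep a vector-free control to confirm that puromycin kills unlabeled cells, and embed the selected population in your usual Matrigel. Check the GFP before you start imaging.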